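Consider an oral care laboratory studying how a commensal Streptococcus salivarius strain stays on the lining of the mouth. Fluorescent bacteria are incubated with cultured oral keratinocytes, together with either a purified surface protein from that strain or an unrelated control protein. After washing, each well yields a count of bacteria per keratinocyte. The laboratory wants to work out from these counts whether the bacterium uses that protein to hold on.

The customary reading treats added protein purely as a blocker, which overlooks any attachments it creates. A simple bookkeeping model shows why that matters.

Let A be bacteria per cell in control wells. If the protein blocks a fraction f of normal attachment, A(1 − f) remain. If it also binds bacteria, it bridges an additional B to each cell. Dividing the total by the control gives

R = 1 − f + B/A.

Although f cannot exceed one, B/A can reach ten or more, and it may grow with dose. A true adhesin can therefore give R far above one. Percent inhibition, 100 × (1 − R), measures blocking only when B is zero.

To remove B, express the ligand-binding domain alone. Verify by flow cytometry, against antibody-only controls, that it binds keratinocytes and has lost bacterial binding. Titrate it to saturation beside the complete protein and the unrelated control.

R below one for the domain and above one for the complete protein supports both bridging and a role in attachment. Paralogs can contribute to f, so confirm genetically where possible.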